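How much is left after you turn something off? Bacterial T7 promoters go on expressing under all the repressor you can supply, possibly because polymerase slips in just after DNA replication. The stronger the promoter, the higher this floor, so one construct's background won't serve for another.

Likewise, the lighting in a magnetic resonance room can disturb weak signals while switched off, probably because its electronics stay powered. Comparing on with off misses noise common to both. In each case, an assumed zero conceals real activity. That brings me to your plan.

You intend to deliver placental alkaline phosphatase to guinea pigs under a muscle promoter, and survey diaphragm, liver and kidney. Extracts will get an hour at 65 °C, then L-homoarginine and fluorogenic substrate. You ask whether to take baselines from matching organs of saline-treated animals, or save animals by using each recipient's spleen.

Borrowing a baseline works only if suppression leaves the same remainder everywhere, and it often doesn't. Your heat and inhibitor resemble the repressor, and each organ may have its own floor of native phosphatase. Any floor above spleen's would masquerade as promoter leak.

Please use the saline animals. Mouse kidney can keep high endogenous activity after both treatments, and these controls should show whether guinea pig kidney does too. Run several alongside the recipients, subtract their protein-normalized means organ by organ, and fix some tissue for staining. Assume that a high kidney reading is probably background until it exceeds saline kidney and staining or reporter mRNA bears it out.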